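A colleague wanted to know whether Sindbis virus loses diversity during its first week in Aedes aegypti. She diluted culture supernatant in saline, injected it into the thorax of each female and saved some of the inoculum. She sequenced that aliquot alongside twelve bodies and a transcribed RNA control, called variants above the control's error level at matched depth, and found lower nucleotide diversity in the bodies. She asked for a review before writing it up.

The comparison is sound, and she can go ahead.

An input sample needs extra scrutiny when its RNA has been recovered from an artificial bloodmeal. Some batches carry many rare G>U calls, probably because guanine oxidizes in blood. These inflate the starting diversity, so the mosquitoes appear to have removed variants that never existed. A transcribed control cannot reveal this, and one would compare all twelve substitution types between meals and bodies before trusting the baseline.

Her inoculum, however, was supernatant in saline, delivered by needle. It never sat in blood, so that concern does not apply. Removing G>U calls would throw away real variants for no reason.

Matching depth and estimating error from the control were the right precautions for this design. She should calculate 1 − Σp² at each site, where p is each allele's frequency, and average over the sites adequately covered in all samples. She can then plot each body against the inoculum and report the decline with a confidence interval, treating each mosquito as one replicate.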